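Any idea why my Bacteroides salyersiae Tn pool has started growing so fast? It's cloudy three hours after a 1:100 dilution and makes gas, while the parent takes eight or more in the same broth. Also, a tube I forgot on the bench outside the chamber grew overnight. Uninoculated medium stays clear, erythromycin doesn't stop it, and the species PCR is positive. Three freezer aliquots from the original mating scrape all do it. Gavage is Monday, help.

My best bet is that your E. coli mating donor has carried through. Bacteroides won't grow in air, E. coli is fast, gassy and intrinsically erythromycin resistant, and the PCR only shows that some B. salyersiae DNA is present. Another facultative contaminant, such as Enterococcus, is less likely given the gas. With three aliquots affected, assume the whole stock is.

Today, streak the pool, parent and donor aerobically on MacConkey and LB at 37°C, with and without DAP if your donor needs it. Growth from the pool confirms contamination, and MALDI or 16S will name it. Even a DAP auxotroph can survive selection, perhaps on residual or cross-fed DAP. Growth only with DAP suggests surviving donor, while growth without it suggests a donor that has escaped its auxotrophy or a different contaminant.

In parallel, plate an aliquot anaerobically on your usual agar with 200 µg/ml gentamicin plus erythromycin, without DAP. Aim for at least ten colonies per mutant, scrape after about two days and freeze. Plates preserve diversity better than broth passage. If the contaminant survives gentamicin, redo the mating from clean stocks.

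Only gavage on Monday if a heavy inoculum of the new pool, grown up as for gavage, gives no aerobic growth on those plates after 48 hours, and save a pellet to check diversity by Tn-seq. Otherwise postpone, because E. coli can readily colonise the mice. I'd warn the facility now. After gavage, check stool by E. coli qPCR, since a few missed cells could expand in the gut.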